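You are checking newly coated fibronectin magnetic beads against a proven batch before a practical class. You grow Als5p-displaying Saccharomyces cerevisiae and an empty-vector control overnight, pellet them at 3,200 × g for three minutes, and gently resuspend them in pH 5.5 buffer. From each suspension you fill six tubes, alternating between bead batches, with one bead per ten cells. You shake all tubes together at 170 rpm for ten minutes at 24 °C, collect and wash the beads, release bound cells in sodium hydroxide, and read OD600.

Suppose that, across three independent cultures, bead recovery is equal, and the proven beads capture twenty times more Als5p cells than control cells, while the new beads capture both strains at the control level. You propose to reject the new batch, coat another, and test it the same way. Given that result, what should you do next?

A twentyfold difference on the proven beads tells me that the cells display working Als5p, and that the buffer, shaking, washing and readout can reveal its binding. For the new batch to be wrongly blamed, something would have to act on its tubes alone.

Als5p cells clump and settle, so tubes filled late could receive a different number of cells from those filled early. But I alternated batches from each suspension, which spreads any drift across both, and the pattern held in three independent cultures. Als5p adhesion also responds to shear, making pelleting, resuspension and shaking potentially important. Here the cells were pelleted and resuspended before being divided, and all tubes were shaken together, so both batches met cells in the same state.

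Could cells have bound to the new beads and then been discarded with them during washing? Poorly collected beads would mimic poor adhesion, but bead recovery was equal. Cells could also escape the reading by staying attached in sodium hydroxide. That would require the same adhesin and ligand to withstand, on one batch, a denaturing treatment that separates them on the other, and I see no reason to expect that. Nor is the spectrophotometer simply too insensitive, since it readily detects the capture that a useful batch should match.

That leaves the bead preparation itself. There may be too little fibronectin on the surface, or it may be damaged, or it may come off during the assay and take the cells with it. My result cannot distinguish these faults, but each makes the beads useless for this class. Measuring bound protein might explain the failure, yet even a normal value would not persuade me to hand students beads that cannot tell the two strains apart.

I am confident that the batch is faulty, although I do not know why. I will reject it, coat another, and test that one against the proven beads in the same way.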